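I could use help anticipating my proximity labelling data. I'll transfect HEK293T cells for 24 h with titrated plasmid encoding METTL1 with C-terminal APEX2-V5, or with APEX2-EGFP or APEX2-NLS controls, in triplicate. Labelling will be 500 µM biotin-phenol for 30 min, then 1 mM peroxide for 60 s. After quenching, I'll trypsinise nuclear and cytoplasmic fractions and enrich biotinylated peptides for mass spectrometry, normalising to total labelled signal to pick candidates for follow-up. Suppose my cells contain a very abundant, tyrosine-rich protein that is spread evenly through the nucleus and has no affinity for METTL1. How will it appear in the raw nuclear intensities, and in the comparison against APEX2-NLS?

If this protein were wrongly selected as a METTL1 partner despite satisfactory controls, the error would have to come from a step that raised its share of the signal specifically in the METTL1 samples. Labelling chemistry alone is an unlikely cause. Biotin-phenoxyl radicals react with nearby exposed tyrosines regardless of affinity, and an evenly distributed protein presents about the same local concentration to either nuclear enzyme. Differences in enzyme expression mostly scale the whole signal, which titration and normalisation address.

Working backwards leads next to the normalisation denominator. If METTL1-APEX2 were partly cytoplasmic, using a total pooled across fractions would lower its apparent nuclear labelling relative to APEX2-NLS. Normalising within the nuclear fraction avoids this. Different subnuclear surroundings could also change how much other proteins contribute to the total. However, a false twofold enrichment would require competing labelling to fall by roughly half relative to the bystander. With both enzymes sampling a broad nuclear protein background, a modest shift is much more likely, and strong labelling of true METTL1 partners would push the bystander's share slightly down.

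The protein should therefore be among the stronger raw nuclear signals, probably with several biotinylated peptides, in both METTL1-APEX2 and APEX2-NLS samples. After normalisation, its ratio should be near one, with a log2 fold change near zero. It would look impressive in a ranking by raw intensity, but the APEX2-NLS comparison should correctly leave it off the candidate list.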